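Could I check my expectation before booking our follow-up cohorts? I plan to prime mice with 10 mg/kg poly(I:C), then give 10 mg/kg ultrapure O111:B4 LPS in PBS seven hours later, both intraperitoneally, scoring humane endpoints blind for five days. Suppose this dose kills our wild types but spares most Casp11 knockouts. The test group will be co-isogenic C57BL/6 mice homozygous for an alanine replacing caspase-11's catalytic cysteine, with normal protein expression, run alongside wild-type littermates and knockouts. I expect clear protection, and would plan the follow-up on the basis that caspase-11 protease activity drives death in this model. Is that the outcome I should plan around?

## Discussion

What does the knockout result tell me? It shows that death at this dose depends largely on caspase-11 protein. The catalytic mutant asks whether that protein must cut something. Cytosolic LPS activates caspase-11, which processes itself and cleaves gasdermin D. The resulting pores drive pyroptosis and secondary NLRP3 activation. Both cleavages need the catalytic cysteine.

Could the inactive protein still do harm? Poly(I:C) will raise its abundance, and it should still bind LPS and oligomerize. I can imagine those complexes recruiting another protease, such as caspase-1. But the main route from caspase-11 to caspase-1 runs through gasdermin pores and potassium loss. I see no good reason to expect a scaffold alone to restore lethality. Could it interfere with working caspase-11? Homozygotes have none.

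Could the mice die by another route as inflammation builds? Poly(I:C) and LPS will still induce TNF and interferons, so I expect the mutants to look ill for a time. But the knockouts face the same signals, and most survive. That makes this risk small at your dose and timing. Five days of blind scoring should also separate lasting protection from a short delay.

Might protection appear for the wrong reason? A passenger mutation or an unstable protein could mimic it. The co-isogenic background, littermate controls and normal expression make both unlikely. Running knockouts alongside will also show whether protection is roughly complete or only partial.

So yes, I would plan around clear protection, with survival close to that of the knockouts. I am quite confident of this, though a few mutants may reach endpoints, just as some knockouts do. That outcome would support caspase-11 protease activity as the driver of death in this model. Go ahead with the design and book the cohorts.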